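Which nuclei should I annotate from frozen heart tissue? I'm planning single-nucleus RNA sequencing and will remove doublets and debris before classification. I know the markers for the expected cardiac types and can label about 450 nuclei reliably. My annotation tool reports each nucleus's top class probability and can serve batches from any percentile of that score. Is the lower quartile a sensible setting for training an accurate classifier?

Set it to the minimum. For cleaned single-nucleus data with a few hundred good labels, batches from the 25th percentile of maximum probability consistently train a worse model than random batches. The quartile sounds like cheap protection against residual doublets, but it costs you more than the whole benefit of guided selection.

Seed the model with 20 labeled nuclei. To find them, go round your cardiac types repeatedly, taking whichever unselected nucleus has the highest mean expression of the current type's markers. Use a random forest on the top 20 principal components of centered and scaled log expression.

From there, annotate the ten nuclei with the lowest top probability, refit, and keep going to 450. You can discard any that a separate check confirms as doublets or debris.

This beats random batches consistently. The seeding may be responsible for part of that, so include it, and then let the tool serve the nuclei it is least sure of.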